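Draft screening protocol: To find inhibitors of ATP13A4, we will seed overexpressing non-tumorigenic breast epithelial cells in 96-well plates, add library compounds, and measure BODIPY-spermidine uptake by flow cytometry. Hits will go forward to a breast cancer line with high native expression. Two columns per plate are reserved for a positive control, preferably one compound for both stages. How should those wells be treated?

Comments: One reference drug is being asked to serve two kinds of cell. Unless it acts on something that both depend on, it can succeed in one and be inert in the other, however standard it is.

Benzyl viologen, the common polyamine uptake inhibitor, splits in just this way, perhaps because it affects a cell-specific event preceding the pump. It inhibits the cancer line, but not your overexpressers. The control columns would resemble vehicle, and sound plates would fail quality control. Use the competing substrate MGBG, which reduces uptake in both.

1. Prepare medium with heat-inactivated serum.
2. Pretreat control wells with 10 µM MGBG for 30 minutes.
3. Add 1 µM probe for two hours, wash, and read with a viability dye, since overexpression sensitizes cells to MGBG.
4. Include parental and catalytically dead D486N cells, with and without drug. Take the mutant as the baseline, because inhibition may be incomplete.
5. Before screening, confirm that MGBG lowers the wild-type signal while barely moving the other two.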